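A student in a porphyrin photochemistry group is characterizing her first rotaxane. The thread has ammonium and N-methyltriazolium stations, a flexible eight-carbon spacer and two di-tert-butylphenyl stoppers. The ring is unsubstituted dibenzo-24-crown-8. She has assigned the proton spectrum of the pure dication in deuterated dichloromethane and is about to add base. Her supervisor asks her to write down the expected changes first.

Question 1. Which way should the triazolium N–CH₃ signal move?

It should move upfield. A downfield change of roughly 0.6 ppm is expected when the crown carries a flexibly tethered porphyrin. In that case the protonated dication probably folds so that the porphyrin shields the empty triazolium, and shuttling disrupts the contact. Her ring is unsubstituted, however, and the molecule contains no porphyrin. There is no such shielding to lose, so she can borrow shifts from ordinary shuttles. When the crown arrives, its benzene rings shield the methyl and lower its chemical shift.

Question 2. How should she establish that the ring has moved?

She should record the second spectrum in the same solvent at the same temperature, assign it, and subtract each protonated shift from its deprotonated counterpart. The triazolium C–H should change by about +1.5 ppm and its neighboring CH₂ by about +0.7 ppm as the crown binds there. The CH₂ groups on either side of the former ammonium should change by about −1.2 ppm. Together with an upfield methyl, these changes establish shuttling. She can then add acid and check that the starting spectrum returns.

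Question 3. Does the flexible spacer call for extra controls or a conformer search?

It does not for this purpose. The spacer can bend, but the reversal requires a porphyrin that bending can bring near the triazolium. Her compound is already the kind of porphyrin-free shuttle that would serve as the control. She should write down the conventional prediction and run the experiment. If the expected changes fail to appear, she should make the usual checks on the amount of base, the purity of the sample and her assignments.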